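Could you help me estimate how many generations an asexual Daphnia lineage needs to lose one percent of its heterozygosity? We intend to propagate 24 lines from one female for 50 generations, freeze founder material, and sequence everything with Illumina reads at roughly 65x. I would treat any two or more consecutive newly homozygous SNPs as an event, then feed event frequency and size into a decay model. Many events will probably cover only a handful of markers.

Very short homozygous tracts in diploid short-read data can contain calls that fail to reproduce. In a yeast hybrid, tracts under ten SNPs, especially pairs and triplets, sometimes disagree at some sites with the same line's spores even at your sort of depth, whereas longer tracts hold. Miscalled diploid genotypes might be responsible, or else markers that map badly in both sample types. Your model would inherit any such calls.

Begin with a ten-SNP minimum, and find out whether it transfers to Daphnia by Sanger sequencing about ten short tracts and several long ones in the founder and affected lines. Accept the short tracts that verify and list the others separately. Lowering the minimum would take a bigger validation set.

For each line, calculate r = SNPs in accepted tracts / (callable founder heterozygous SNPs × 50). At a constant rate, the time to lose one percent is −ln(0.99)/r generations. Repeat with a two-SNP minimum to see how far the forecast moves.

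Report the forecast from accepted tracts, describing it as loss through events of ten or more SNPs plus verified smaller ones.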